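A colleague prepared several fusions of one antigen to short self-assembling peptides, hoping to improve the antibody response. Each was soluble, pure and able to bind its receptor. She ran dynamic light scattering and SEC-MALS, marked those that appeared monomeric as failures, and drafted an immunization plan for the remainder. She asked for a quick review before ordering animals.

The rejected constructs failed nothing except sizing in dilute buffer. Such fusions can substantially outperform unfused antigen even when both methods report monomers, so she should restore some to the plan. Slightly slower receptor dissociation in replicated surface plasmon resonance runs, or better lymph node retention at 72 hours, could help her choose which. Support for those hints is thin, and their absence should disqualify nothing. The deciding test is immunization against the same antigen without the peptide, at matched dose and adjuvant, measuring titers and neutralization.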